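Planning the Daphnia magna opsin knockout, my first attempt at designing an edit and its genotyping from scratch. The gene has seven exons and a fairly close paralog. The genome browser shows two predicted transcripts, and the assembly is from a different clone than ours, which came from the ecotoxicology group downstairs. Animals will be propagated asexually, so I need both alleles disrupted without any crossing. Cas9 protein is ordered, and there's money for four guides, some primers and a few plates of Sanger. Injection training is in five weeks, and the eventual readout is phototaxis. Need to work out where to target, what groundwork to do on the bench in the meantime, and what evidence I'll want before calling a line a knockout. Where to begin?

Begin by sequencing the target region in your own clone, since differences from the assembly could defeat both guides and primers. First align the two transcripts and the paralog, then choose two early coding exons shared by both transcripts, upstream of the retinal-binding lysine. Sequence those and the matching paralog regions, noting heterozygous sites for spotting allele dropout later. If a target amplicon has none, the alleles are probably just identical there, but an existing deletion or primer mismatch on one allele gives the same clean trace. In that case, move the primers out to include a heterozygous site, or confirm two copies by qPCR against a single-copy gene.

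Then order two pairs of guides, each pair cutting about 100 to 300 bp apart, avoiding variants and requiring several paralog mismatches, ideally near the PAM. Pairs give deletions visible on a gel, saving Sanger money.

Weeks one and two go to sequencing, three to testing Cas9 cleavage on amplicons, and four and five to single-animal PCR and collecting freshly laid eggs, which need injecting within about an hour. Throughout, keep staggered cultures and pilot wild-type phototaxis at fixed age, time of day, wavelength and intensity.

Injected animals will be mosaic, so found lines from individual offspring and genotype each mother after she breeds. To call a knockout, you want two identified disruptive alleles, no wild-type sequence, an intact paralog and a stable genotype across generations. An apparent homozygote needs longer PCR or a copy number check to exclude a hidden deletion. If only one allele is hit, you can reinject that line.

The goal is two independent lines plus an injected, unedited control, remembering that the paralog could mask a phenotype.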